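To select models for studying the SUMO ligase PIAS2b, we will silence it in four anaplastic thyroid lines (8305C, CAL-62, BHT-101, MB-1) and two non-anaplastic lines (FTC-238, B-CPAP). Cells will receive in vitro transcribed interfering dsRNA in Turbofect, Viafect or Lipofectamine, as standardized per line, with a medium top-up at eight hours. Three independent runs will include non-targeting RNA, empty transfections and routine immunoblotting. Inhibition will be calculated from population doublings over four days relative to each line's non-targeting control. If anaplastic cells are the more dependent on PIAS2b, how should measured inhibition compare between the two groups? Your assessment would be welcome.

The feature most likely to raise a question is the use of three transfection reagents, since differences in toxicity or delivery could resemble differences in dependence. However, each line is compared with its own non-targeting control in the same reagent, so the burden of transfection is shared by both sides of that comparison, and the empty transfections will show any additional effect of the RNA itself. For delivery to create a false separation, knockdown would have to be consistently weaker in FTC-238 and B-CPAP. Transfection has been standardized per line to avoid that, and the planned immunoblots would reveal a gap of that size. Forcing all six lines into one reagent would probably make delivery less even.

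The readout also suits lines that grow at different speeds. A line falling from four doublings to two and a line falling from two to one both score 50% inhibition, so faster growth does not automatically inflate the effect as it would with final cell counts. Three independent runs will show whether the differences exceed ordinary variation.

If anaplastic cells are more dependent on PIAS2b, measured inhibition should be greater in 8305C, CAL-62, BHT-101 and MB-1, although it need not be equal across the four. FTC-238 and B-CPAP should stay closer to their control doublings, and the anaplastic lines with the strongest reproducible inhibition will be the natural models to take forward.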